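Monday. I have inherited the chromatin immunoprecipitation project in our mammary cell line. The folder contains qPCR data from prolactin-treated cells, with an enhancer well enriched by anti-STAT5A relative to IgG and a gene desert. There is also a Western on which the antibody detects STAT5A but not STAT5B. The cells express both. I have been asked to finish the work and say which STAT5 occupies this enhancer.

The qPCR counts DNA regardless of which protein delivered it, so everything rests on what the antibody captures. That Western used denatured protein. In chromatin, the antibody might also take STAT5B, and neither IgG nor the gene desert would warn me.

Above all, I need the same ChIP in STAT5A-knockout cells, with matched stimulation, fixation and washes. Finding STAT5B on wild-type beads would be ambiguous because the two form heterodimers, and a knockdown would leave some STAT5A.

I will compare the antibody's target region between them, then save input, IgG and IP material to blot selectively for each. I will check the beads even if input STAT5B looks negligible, and compare inputs in case the knockout raises it.

If STAT5B and the enhancer disappear from the knockout IP while remaining in its input, recovery depends on STAT5A. If both persist above IgG, I will write "paralog unresolved" and try each tagged protein separately at comparable levels. I have no good estimate of how likely that is, so the label waits for this control.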